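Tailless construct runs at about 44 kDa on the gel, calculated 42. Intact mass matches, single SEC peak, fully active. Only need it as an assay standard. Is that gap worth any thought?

No. A 2 kDa difference is about 5%, well within the normal error of SDS-PAGE, where migration depends on SDS binding, charge and the ladder you use. The matching intact mass settles the size, and the single SEC peak and full activity say the prep is fit for use.

Use the calculated mass for molar conversions, and if you measure concentration by A280, use the extinction coefficient for the tailless sequence. Freeze single-use aliquots so the standard stays consistent between assays, and note "runs at about 44 kDa" on the record so nobody wonders later.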